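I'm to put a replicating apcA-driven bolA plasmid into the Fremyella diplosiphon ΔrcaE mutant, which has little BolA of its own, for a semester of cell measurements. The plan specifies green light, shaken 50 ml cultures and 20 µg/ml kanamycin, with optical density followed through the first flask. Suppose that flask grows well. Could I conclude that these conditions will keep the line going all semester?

I'd be using a short test to certify long-term selection on a plasmid with a potentially harmful product. Selection keeps working with each generation, probably enriching cells with more copies, so a population can start well and later make more protein than it survives. This mutant's shortage of BolA may buy it some room, but 20 µg/ml is still too much. I would approve the conditions and lose the line a few transfers later.

So no: first growth overstates this mutant's sustainable dose about fourfold. It holds at around 6 µg/ml, and wild type with the same construct at only 3.5, although empty-vector wild type takes 50. I'll use 6, with a backup at 3, and run plasmid-free cells at both to check selection. Through several subcultures I'll pellet samples, rejecting any dose that leaves blue or pink supernatant, and then confirm the plasmid and BolA expression at the dose I keep.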